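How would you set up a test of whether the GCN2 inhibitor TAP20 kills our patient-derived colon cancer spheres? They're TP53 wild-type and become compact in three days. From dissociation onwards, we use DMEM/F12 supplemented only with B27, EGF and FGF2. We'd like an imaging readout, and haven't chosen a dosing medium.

People often worry that rich medium makes GCN2 dispensable, but compact spheres like yours can run short of nutrients at the centre unaided.

The other question with a maintenance recipe is whether it includes a drug that holds off death and so imitates resistance. The ROCK inhibitor Y-27632 can do this, eliminating the core killing otherwise seen within three days. The evidence is mixed, so anyone using it should compare results with and without it. Your cells never encounter it, and there is nothing to wash out.

Use your ordinary medium. Add 5 µM TAP20 or vehicle on day three, stain live and dead cells 72 hours later, and compare background-corrected fluorescence, taking core and rim separately.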